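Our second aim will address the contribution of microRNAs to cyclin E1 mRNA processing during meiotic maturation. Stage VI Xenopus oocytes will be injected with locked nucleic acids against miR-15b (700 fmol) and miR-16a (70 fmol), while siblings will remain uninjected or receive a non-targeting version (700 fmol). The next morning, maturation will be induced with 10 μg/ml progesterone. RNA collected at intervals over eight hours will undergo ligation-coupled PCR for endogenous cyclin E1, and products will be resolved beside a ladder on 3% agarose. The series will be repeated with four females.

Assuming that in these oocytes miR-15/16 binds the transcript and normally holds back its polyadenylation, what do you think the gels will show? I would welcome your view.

Let's start with what sets a band's position. We ligate an adaptor to the RNA's 3′ end and amplify from within the cyclin E1 UTR, so product size is a fixed length plus the poly(A) tail. Short tails give a compact band, and extension by several tens of nucleotides gives a higher smear that 3% agarose can resolve.

Now we ask what separates our groups besides miR-15/16 activity. The targeted oocytes receive 770 fmol of LNA against the control's 700 fmol. For that to explain a shift, 700 fmol would have to do almost nothing while 10% more changed polyadenylation, which is unlikely. The puncture and overnight wait are shared by both injected groups, and our uninjected siblings reveal any effect of injection itself.

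We also compare lanes at equal times after progesterone, which need not mean equal meiotic stages. These microRNAs have other cell cycle targets, so inhibiting them could hasten maturation and bring polyadenylation forward with it. An advance of an hour could contribute appreciably, but it would push the gel in the same direction as direct relief of repression. It therefore bears on how much of the shift we call direct. Scoring the white spot at each collection lets us align lanes by germinal vesicle breakdown as well.

Under your assumption, we should see cyclin E1 products shift upward earlier in the anti-miR-15/16 oocytes, with longer tails than their siblings at intermediate times. Uninjected and non-targeting lanes should look alike and lengthen later. At time zero we expect mostly short tails in all groups, perhaps with slight extension after overnight inhibition, because strong polyadenylation still needs progesterone to activate the CPEB machinery. By eight hours the controls may largely catch up. Absolute timing will vary between females, so the clearest evidence will be in the early and middle lanes within each clutch.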